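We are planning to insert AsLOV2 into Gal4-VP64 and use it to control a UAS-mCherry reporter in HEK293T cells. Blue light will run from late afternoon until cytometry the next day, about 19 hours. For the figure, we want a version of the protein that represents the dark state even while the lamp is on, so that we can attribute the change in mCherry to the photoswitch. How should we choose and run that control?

Start from what the cytometer records. Each reading is F = B + S, where B is autofluorescence and S is reporter accumulated over many hours. Provided the reporter is unsaturated, subtracting matched reporter-free cells gives S. For each construct, define R = S(dark)/S(light).

Light can alter S through AsLOV2 or through the rest of the cell and assay. Treating these as approximately multiplicative gives R = R(domain) × R(other). The customary control, C450V, is assumed to have R(domain) = 1, so that its ratio measures R(other). That assumption can fail badly. After overnight blue light, C450V in this type of switch can change expression about twentyfold, as can the lit mimic I532E/A536E, while Q513L stays unresponsive. Labs do not all find the same behavior, so you have to measure the terms yourself.

First, build Q513L as well as C450V, numbered as in full-length phototropin. Add I532E/A536E if you need a lit mimic.

Second, run these with the parent and with Gal4-VP64 lacking AsLOV2, in darkness and under your actual intensity for all 19 hours.

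Third, calculate R for the protein lacking AsLOV2. It has no domain term, so any departure from one reveals an independent effect of light. If it is flat, a mutant's response depends on the domain, and that mutant is not locked.

Fourth, notice that a ratio cancels overall activity, so an inactive protein also gives R = 1. You therefore need a second quantity, D = S(mutant, dark)/S(parent, dark), which must also be near one, even for Q513L.

Fifth, if the parent is off in darkness, an absent protein could satisfy both conditions, so verify that the mutant is expressed.

Choose the mutant for which R and D are both close to one. If there is none, label neither as locked in the figure.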